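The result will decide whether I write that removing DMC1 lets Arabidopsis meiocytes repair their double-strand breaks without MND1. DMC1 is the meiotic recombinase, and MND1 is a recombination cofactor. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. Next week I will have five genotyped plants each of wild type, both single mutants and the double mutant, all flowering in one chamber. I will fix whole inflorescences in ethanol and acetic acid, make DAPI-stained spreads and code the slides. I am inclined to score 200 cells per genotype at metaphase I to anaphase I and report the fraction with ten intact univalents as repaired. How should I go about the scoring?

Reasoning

Ten intact-looking univalents can arise when breaks are repaired from the sister, but also when breaks are never made. That alternative is unlikely here. SPO11 makes the breaks upstream of both proteins, and each single mutant still forms them, so there is little reason to expect the double mutant to stop.

A broken chromosome can also look whole. At metaphase I, cohesin binds sister chromatids along their arms, so a severed piece can stay attached to its sister within a compact DAPI-stained body. The tangles in mnd1 are conspicuous partly because they involve connections between chromosomes. If removing DMC1 abolished those connections while leaving some breaks open, the double mutant could show ten tidy univalents without having completed repair. Arm cohesion is released at anaphase I, freeing acentric pieces, while cohesion around the centromeres lasts until anaphase II. A pooled count dominated by metaphase I therefore risks overstating repair, and the mnd1 control would not expose this because its tangles are visible anyway.

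Sampling is less troubling. Coded slides and one chamber limit observer and environmental bias, and five plants allow a large difference to be checked between individuals. Random segregation of univalents will give unequal groups and laggards, but dmc1 shows what those look like without fragmentation. Whole inflorescences also contain buds of successive ages, so later stages should be available from the same fixation.

Score the stages separately, and base the repair claim on fragments after cohesion has been released. Keep metaphase I for describing univalents and tangles, but devote most of the 200 cells per genotype to late anaphase I and to anaphase II through telophase II, recording fragments and bridges for each plant. If the double mutant stays as free of fragments as dmc1 through both divisions, while mnd1 fragments, you can write with good confidence that removing DMC1 permits repair without MND1. Intact univalents followed by later fragments would mean that repair is at best partial.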